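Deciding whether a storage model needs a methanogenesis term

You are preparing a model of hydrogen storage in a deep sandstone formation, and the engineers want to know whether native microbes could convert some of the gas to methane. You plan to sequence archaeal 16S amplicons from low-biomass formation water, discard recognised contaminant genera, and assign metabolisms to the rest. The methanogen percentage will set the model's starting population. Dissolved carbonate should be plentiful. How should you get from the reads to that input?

Likely trouble: The model would treat every retained methanogen read as an inhabitant. Yet extraction blanks in deep subsurface work contain archaeal sequences, including methanogens, which may originate in the laboratory. A genus filter retains everything it has no entry for, and plentiful carbonate says nothing about where DNA came from.

The filter also changes your input. Removing a fraction f of the reads multiplies each remaining proportion by 1/(1 − f), so discarding a fifth raises the methanogen share by a quarter.

Procedure:

1. Reserve the same extraction and PCR reagent lots for samples and controls. Do not borrow control data from another project, whose background will differ.

2. If sampling is still ahead, collect field blanks and any drilling or service water. These are worth having, although the separation they give for archaea may prove only partial.

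3. Run a few extraction blanks and no-template reactions, and amplify all controls with the samples' archaeal primers. This is the essential step, because blanks tested only for bacteria cannot vouch for a methanogen.

4. Sequence each control whether or not it gives visible product.

5. Resolve exact sequence variants in the unfiltered data, and place their sample and control counts side by side.

6. Mark a variant as a probable resident if it recurs in formation water and is absent from laboratory and field controls. Mark it unresolved if blanks contain comparable amounts or suitable controls are unavailable.

7. Assign metabolisms after this sorting, and state which reads form the denominator of any percentage.

Action: Base the starting population only on probable residents. If all the methanogens are unresolved, the survey establishes neither their presence nor their absence in the formation. In that event, withhold the percentage and give the engineers runs both with and without methanogenesis.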